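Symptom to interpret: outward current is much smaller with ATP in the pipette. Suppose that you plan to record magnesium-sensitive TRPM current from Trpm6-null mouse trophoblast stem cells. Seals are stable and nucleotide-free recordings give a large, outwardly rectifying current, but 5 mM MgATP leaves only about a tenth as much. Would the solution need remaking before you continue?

Keep the solution and read this as ordinary inhibition of TRPM7 by MgATP. Expectations need adjusting when trophoblast stem cells contain TRPM6, which partly protects the current and leaves about 30% at 5 mM. These cells are Trpm6-null, so that protection does not apply. Their IC50 is near 1.5 mM, and roughly a tenth remaining is what you should expect. Continue with the usual protocol, using nucleotide-free, Mg2+-free solution when you want the largest current and MgATP when you want to measure its inhibition.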